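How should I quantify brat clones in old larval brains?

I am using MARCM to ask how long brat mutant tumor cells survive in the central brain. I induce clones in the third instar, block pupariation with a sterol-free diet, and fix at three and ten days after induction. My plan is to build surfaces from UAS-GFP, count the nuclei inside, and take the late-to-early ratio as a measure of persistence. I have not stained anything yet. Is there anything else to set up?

Add a Miranda stain and build your surfaces from that. GFP requires ongoing GAL4-driven expression. Late-induced prospero tumor neuroblasts held in larvae for about a week become quiescent-like, and many lose GFP while staying Miranda-positive. If yours do this, your ratio will score living cells as lost.

That behavior is not established for brat, and tumors that keep growing should be less affected, so check directly. Image whole lobes and count every cell in each abnormal, contiguous Miranda-positive mass before viewing GFP. Use uninduced brains of equal age and diet to exclude normal cells. Take particular care around type II lineages, whose intermediate progenitors also express Miranda. Keep induction sparse, because contact does not prove common ancestry.

At each age, divide the GFP-positive members by the full count. If this stays near one, GFP is adequate for finding your tumor cells. If it drops, use the Miranda totals for your ratio, and add phospho-histone H3 to see whether division has slowed. Should those totals also decrease, assay death and differentiation before naming a cause.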